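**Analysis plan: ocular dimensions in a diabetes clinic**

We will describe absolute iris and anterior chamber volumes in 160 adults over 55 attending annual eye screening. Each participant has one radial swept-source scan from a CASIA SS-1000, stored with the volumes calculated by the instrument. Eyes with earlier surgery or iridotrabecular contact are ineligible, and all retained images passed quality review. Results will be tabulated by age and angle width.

Outlines will be corrected before analysis, because automatic tracing clips the shadowed iris root and indistinct pupil margin even in good images. Unedited iris volumes would be roughly 7-10% low, although chambers would be only about 1% high.

On every slice, a grader will extend the iris to the ciliary body junction first, then to the pupil margin and posterior pigment border, and will correct the angle apex and lens surface. Volumes will be recomputed after independent review. Where editing is impossible, we will add 3-3.5 µL to iris readings and flag them as estimates.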